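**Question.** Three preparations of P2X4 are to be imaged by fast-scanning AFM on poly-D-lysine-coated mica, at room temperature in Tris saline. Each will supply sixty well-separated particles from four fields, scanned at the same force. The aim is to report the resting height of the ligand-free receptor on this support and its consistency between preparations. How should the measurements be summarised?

**Model answer.** The protein is firmly attached, which matters if attachment hinders a motion under study. P2X4 on this coating responds to ATP only slowly and at high doses, probably through restraint or ligand capture, so time courses call for weak adsorption.

Here, however, only a resting height is wanted. No ligand is supplied and there is no transition to delay. Static imaging is what polylysine suits, so the measurements can be analysed as usual.

Measure each height against the adjacent background and plot each preparation's distribution. Then report the three preparation means, with their overall mean and standard deviation, treating preparations as the independent replicates.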